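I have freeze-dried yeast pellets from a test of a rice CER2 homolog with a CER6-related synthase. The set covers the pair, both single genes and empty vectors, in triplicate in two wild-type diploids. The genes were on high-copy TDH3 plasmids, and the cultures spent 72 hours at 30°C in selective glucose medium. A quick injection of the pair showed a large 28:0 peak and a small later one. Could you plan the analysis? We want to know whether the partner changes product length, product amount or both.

Your pellets are suitable, so proceed with an ordinary fatty acid methyl ester analysis. I would ask for fresh cultures if you had found no longer product after a short GAL1 induction, or in an elongase deletion haploid, because either setting can leave extension unseen. TDH3 is the constitutive GPD promoter, and your medium, harvest time and hosts are already the ones I would have chosen.

1. Weigh equal portions of each pellet into glass tubes. Add a known amount of an odd-chain internal standard that is negligible in your cells, and include a reagent blank.
2. Prepare methyl esters with your validated acidic methanolysis protocol. It must release amide-linked acids, since much of yeast's very long chain material is in sphingolipids.
3. Extract into hexane and concentrate all samples equally.
4. Run standards through at least 32:0, including dilutions that establish the detection limit. Make sure that the oven program allows the longest to elute.
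5. Inject the samples in random order with occasional blanks. Identify your late peak by retention time and mass spectrum, as sterols can also elute in that region.
6. Calculate each amount as the analyte-to-standard area ratio, multiplied by the amount of standard and divided by the relative response factor and dry weight.
7. Record two outcomes per culture: the sum of very long chain fatty acids and the longest confirmed product.
8. Compare the pair with all three controls within each strain. A higher sum supports an effect on amount. A longer product absent from every control supports extension. Check that the two strains agree.

Report the growth conditions with your findings. If the late peak proves unrelated, write that no extension was detected under those conditions. If it is 30:0 and unique to the pair, you have evidence of extension in yeast, and rice mutants or complementation can establish whether the same holds in the plant.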